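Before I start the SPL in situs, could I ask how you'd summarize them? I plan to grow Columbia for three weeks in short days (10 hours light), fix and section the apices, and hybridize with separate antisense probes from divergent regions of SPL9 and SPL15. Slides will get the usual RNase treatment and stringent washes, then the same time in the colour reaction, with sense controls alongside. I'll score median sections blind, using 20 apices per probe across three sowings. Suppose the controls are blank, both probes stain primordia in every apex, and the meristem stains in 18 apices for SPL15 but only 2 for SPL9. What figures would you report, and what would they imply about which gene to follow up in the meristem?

I'd report meristem staining in 18 of 20 apices for SPL15 (90%) and 2 of 20 for SPL9 (10%), with primordia stained in 20 of 20 for both, and I'd follow up SPL15. The 95% confidence intervals for the meristem figures are roughly 70–97% and 3–30%, and Fisher's exact test gives P well below 0.001. I'd also show the counts for each sowing, with representative antisense and sense sections.

Could the meristem signal be probe sticking to dense tissue, or binding a related SPL transcript? General stickiness should show up in the sense controls and with both antisense probes, yet the controls are blank and SPL9 mostly leaves the meristem clear. Cross-hybridization would need a long, closely matched duplex to survive the RNase and stringent washes, which is unlikely with divergent regions. The different patterns also argue against the probes detecting each other's targets. I'm comfortable reading the staining as specific.

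The primordia help too, because they show that the SPL9 probe worked in the very sections where the meristem was blank. With equal development times and blind scoring, the contrast in distribution is convincing. I'd describe SPL9 as usually undetectable in the meristem, since staining has a threshold. At three weeks in short days, both genes are expressed in primordia, and SPL15 is the one to pursue in the meristem itself.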